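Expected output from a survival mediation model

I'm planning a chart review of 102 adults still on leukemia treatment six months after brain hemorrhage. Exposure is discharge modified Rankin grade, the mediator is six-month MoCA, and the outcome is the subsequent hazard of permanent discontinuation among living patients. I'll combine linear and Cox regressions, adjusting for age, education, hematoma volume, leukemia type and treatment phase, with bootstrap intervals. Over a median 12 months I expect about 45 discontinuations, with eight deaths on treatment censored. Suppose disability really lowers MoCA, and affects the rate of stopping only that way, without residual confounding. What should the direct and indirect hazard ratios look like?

The linear model estimates the change in MoCA per Rankin grade, and the Cox model estimates the effects of MoCA and Rankin grade together. If disability acts only through MoCA, Rankin grade carries no further information about the hazard once MoCA and the covariates are included, so its true coefficient is zero.

Censoring deaths could mislead if the target were the cumulative probability of stopping. Here the target is the rate among living patients, a cause-specific hazard, for which censoring at death is appropriate. Starting follow-up at six months likewise defines the population, and with no residual confounding among those patients it should not create a direct path.

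The product of coefficients only approximates the marginal indirect hazard ratio when events are common, as with 45 in 102. Higher-risk patients leave the risk set first, somewhat attenuating the marginal ratio over time. With moderate effects this changes the size a little, without reversing it or producing a direct effect.

The direct hazard ratio should therefore lie near 1, and the indirect ratio above 1, assuming lower MoCA increases stopping, with the total approximately equal to the indirect. As an illustration, a loss of 1.5 MoCA points per grade and a hazard ratio of 1.10 per point lost give an indirect ratio of about 1.15 per grade. With 45 events, the direct estimate will scatter around 1 with a fairly wide interval, and the estimated proportion mediated may fall well below or above 100% despite complete mediation.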